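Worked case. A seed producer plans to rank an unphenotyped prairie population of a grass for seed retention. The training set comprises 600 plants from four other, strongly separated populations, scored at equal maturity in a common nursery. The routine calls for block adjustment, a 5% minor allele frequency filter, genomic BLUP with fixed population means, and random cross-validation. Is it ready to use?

Begin by asking where the information comes from. With no observations on the target group, it comes from variation within other groups and variation between them. Fitting a separate fixed mean to each group leaves only the first source.

If one training population holds its seed better because it is rich in certain alleles, that contrast helps to evaluate prairie plants that differ at those loci. The routine discards it. This is the likely, though unproven, reason that a population factor tends to lower accuracy within a new population, often by several hundredths in correlation and sometimes by more. The producer would retain more shattering plants, with no warning from a validation in which every population helps predict itself.

The routine needs two changes. First, fit the block-adjusted scores as y = μ + u + e, where μ is the only fixed effect and the genetic values u have covariance proportional to a genomic relationship matrix spanning all five populations. Rank on predicted u. Second, because the penalty appears in some laboratories' data and not others, validate by removing one whole population at a time and calculating accuracy within it. Restore population means, or add principal components with their occasional severe losses, only after seeing consistent gains and examining the worst case.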